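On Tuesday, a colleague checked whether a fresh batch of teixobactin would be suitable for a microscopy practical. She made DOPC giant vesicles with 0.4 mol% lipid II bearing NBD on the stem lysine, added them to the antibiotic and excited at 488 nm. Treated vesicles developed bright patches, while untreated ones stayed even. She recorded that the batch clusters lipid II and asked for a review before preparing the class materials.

Most people would reach for the lysine-labelled probe first, and here that is the right choice. It can conceal clustering when a ligand engages the pentapeptide, so an unknown binding mode would call for a tail label and dye-free confirmation. Her compound, however, is teixobactin, which is known to leave the stem free in membranes. She has no reason to make another probe. The untreated vesicles support her reading that the antibiotic caused the patches. She should prepare the practical as planned, presenting the images as evidence of clustering without claiming they prove how bacteria die.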